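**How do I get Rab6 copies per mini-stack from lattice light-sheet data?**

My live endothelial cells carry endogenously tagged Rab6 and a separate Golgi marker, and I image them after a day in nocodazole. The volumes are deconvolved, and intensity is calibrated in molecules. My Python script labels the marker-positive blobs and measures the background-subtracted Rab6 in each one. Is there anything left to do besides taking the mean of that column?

Yes, you still need to count the stacks. Around half of such blobs in endothelial cells seem to be stable mini-stack dimers, so the column mean may run about 50% high.

Add a column for long-axis length, L, in micrometers, and another for `n = max(1, round(L/0.6))`, since one stack spans roughly 0.6 μm. For each cell and time point, report `sum(molecules)/sum(n)` and your dimer fraction.

This may not hold everywhere, as reports conflict. Check that long blobs are about twice as bright, and confirm pairing and single-stack length in fixed samples at higher resolution.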